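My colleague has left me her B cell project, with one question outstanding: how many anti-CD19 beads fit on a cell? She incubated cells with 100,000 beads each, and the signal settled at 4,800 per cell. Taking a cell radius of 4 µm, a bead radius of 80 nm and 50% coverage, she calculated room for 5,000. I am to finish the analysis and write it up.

The agreement is tempting, but it depends on her chosen coverage. Close packing, 0.91 × 4R²/r², gives 9,100 with the same radii, so geometry can't tell me the surface was full.

Nor can the leftover beads. If only a small share carry enough well-oriented antibody, binding could stop at around half of capacity once that share is gone. What I need to see is whether these cells accept fresh beads.

I'll carry parallel samples through one to five rounds at her dose. Each round means 30 minutes at 4°C with gentle mixing, a 10-minute spin at 300 × g, and removal of the old suspension before new beads go in. After two final washes, I'll measure beads per cell and take capacity from where the rounds stop adding any.

Antigen-negative cells get identical treatment, since sticking accumulates. Because the mechanism is unconfirmed, I'll also match one long incubation for total dose and time. Until then, my draft will say "apparent plateau at 100,000 beads offered per cell."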